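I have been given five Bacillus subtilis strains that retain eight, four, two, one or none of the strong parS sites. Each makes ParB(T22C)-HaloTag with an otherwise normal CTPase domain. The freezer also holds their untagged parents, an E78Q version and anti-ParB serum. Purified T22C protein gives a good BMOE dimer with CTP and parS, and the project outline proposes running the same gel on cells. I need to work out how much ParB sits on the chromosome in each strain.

I should use anti-ParB ChIP-qPCR on the untagged, hydrolysis-proficient parents. The gel would only tell me how many gates are closed at that moment. In cells, much of the ParB in partition complexes apparently has an open gate, presumably because hydrolysis outpaces closure. Even the eight-site strain should give barely detectable dimer, so all five lanes would look much alike.

E78Q would brighten the band, but it closes largely without parS and changes ParB's distribution along the DNA. I would be counting unloaded clamps too.

For each strain I will measure recovery relative to input at every parS position, its flanks and a distant locus, taking the zero-site strain as baseline. For totals I will integrate background-subtracted ChIP-seq signal across each whole enriched region, ideally with a spike-in. The profiles must set the windows, since peak height mixes amount with spreading.

I will report relative occupancy and check it against the fraction of fluorescent ParB in foci. I have no calibration for intermediate site numbers, so I won't assume proportionality.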